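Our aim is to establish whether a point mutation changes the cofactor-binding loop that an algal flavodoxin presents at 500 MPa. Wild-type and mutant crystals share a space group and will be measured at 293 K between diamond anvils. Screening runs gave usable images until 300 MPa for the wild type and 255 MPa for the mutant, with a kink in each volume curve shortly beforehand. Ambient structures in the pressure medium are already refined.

Standard practice is to ramp directly to the target and equilibrate there, but that puts the waiting after the damage. The kinks suggest a transition, and crossing it unprepared may scramble the lattice into a mixture of conformers.

Each variant will instead receive a 12–16 hour incubation at roughly two-thirds of its own threshold: 200 MPa for the wild type and 170 MPa for the mutant. We will use fresh crystals, verify that both pressures lie on the straight portions of the curves, and retain samples whose diffraction merely weakens.

The following day, we will confirm the pressure and advance to 500 MPa, using an unvalidated rate of 50 MPa per 5–10 minutes. Only data recorded at stable pressure and cell dimensions will enter refinement.

Each loop will be compared with its ambient counterpart before the variants are compared, and a volume discontinuity will serve as evidence of switching.

Because this approach is not established for flavodoxins, a failure will prompt a longer or differently placed incubation before we attribute it to the mutation.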